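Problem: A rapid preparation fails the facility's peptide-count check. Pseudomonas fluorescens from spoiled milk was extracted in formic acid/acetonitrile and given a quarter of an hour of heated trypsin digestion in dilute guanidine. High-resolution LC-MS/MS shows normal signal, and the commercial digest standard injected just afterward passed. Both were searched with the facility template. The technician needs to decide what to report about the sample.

Reporting a peptide-poor sample would probably be wrong. Such hurried digestion can leave mainly long, partly cut peptides, which a template allowing two missed cleavages neither scores nor reports. Plot M = z × (m/z − 1.0073) for all fragmented precursors, including unmatched ones. If many exceed 3,000 Da, allow five missed cleavages and about 6,000 Da, widening length and charge ranges accordingly. Peptide counts typically double or better. Verify that on your files by stepping the limit from two to five at 1% false discovery rate, continuing if needed, and keep the lowest value near the plateau.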